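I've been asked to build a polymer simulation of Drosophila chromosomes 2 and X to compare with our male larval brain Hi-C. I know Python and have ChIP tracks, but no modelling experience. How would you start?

I would build a simple block copolymer in polychrom, which uses Python and OpenMM, adapting one of its examples on a GPU.

1. Extract contact decay and compartment strength per arm with cooltools as your fitting targets.
2. Begin with 5 to 10 Mb of 2L at 5 kb per bead, labelling beads as active, Polycomb, HP1 or neutral from your ChIP.
3. Represent chromosome 2 as two tethered homologs and the male X as one chain. Fly homologs pair, and Hi-C counts contacts between them as cis, so count them that way too. Start the homologs together, tethering about 100% of active, 75% of Polycomb and 50% of other beads. Do this before fitting, since a lone chain is probably more flexible and can show shallower decay with identical attractions.
4. Confine the chains at roughly 10% volume fraction and scan attractions between like beads from 0 to 0.5 kT. Leave out loop extrusion initially, since fly domains largely follow chromatin state.
5. Run at least ten independent simulations, discard frames until the decay curve stabilises, and call contacts within two to three bead diameters.
6. Scale up to whole chromosomes, add centromere clustering, and predict X using the chromosome 2 parameters. Add an H4K16ac or MSL term only if a mismatch remains.

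OpenMiChroM is better if you want structures fitted directly to the Hi-C. Either way, get a plain, uniform polymer working first, as it provides both a debugging case and a null model.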